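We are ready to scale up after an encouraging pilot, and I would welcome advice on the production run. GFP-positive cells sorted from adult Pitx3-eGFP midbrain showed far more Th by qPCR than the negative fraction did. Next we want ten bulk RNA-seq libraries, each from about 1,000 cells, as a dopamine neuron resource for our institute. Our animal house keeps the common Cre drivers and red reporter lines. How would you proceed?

Start by crossing in Dat-Cre and a red Cre reporter. Your qPCR would look just as encouraging with a badly mixed pool, because the negative fraction contains so little Th. Green cells include a mostly medial, Dat-low population, only about half of which expresses Th. Dissociation and sorting can turn that population from roughly a tenth into more than half, leaving a quarter or more of your material non-dopaminergic.

For production, gate on scatter, singlets and live nucleated cells, then require green and red together. Label the resource as classical dopamine neurons, noting that Dat-low dopamine subtypes are left out.

Before making libraries, examine individual cells from an aliquot. Look for Th-negative cells carrying Nxph4 and Slc17a6, or Gad2 and Slc32a1. Those markers do not disqualify a Th-positive cell.

Finally, count both reporters, TH and Slc6a3 in age-matched sections reaching the midline. Divide each group's odds in the sort by its odds in tissue, where odds are fraction/(1−fraction). A result near one means proportional recovery. The expected distortion is only loosely known, so this measurement matters.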